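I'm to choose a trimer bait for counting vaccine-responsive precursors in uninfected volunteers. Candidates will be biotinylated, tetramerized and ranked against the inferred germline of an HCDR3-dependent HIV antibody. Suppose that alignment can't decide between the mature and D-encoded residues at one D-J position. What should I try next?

A deeper lineage tree is tempting, but I'd still be letting one individual speak for a population. Where everyone makes something afresh by chance, perfect knowledge of one example doesn't reveal what is typical.

My volunteers each trim and fill their own junctions. If I fall back on the mature residue, I may favor a bait that grips my construct and misses their cells, and then underestimate their precursors.

The construct should represent what people commonly carry. I'll revert the clearly templated residues and search deep heavy-chain repertoires from several unexposed donors for the same D-J stretch, with its spacing fixed and a wildcard at the doubtful position. Counting each clonotype once per donor, I'll take the commonest residue, even if it's neither of my candidates, and check that it still wins when any one donor is dropped.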